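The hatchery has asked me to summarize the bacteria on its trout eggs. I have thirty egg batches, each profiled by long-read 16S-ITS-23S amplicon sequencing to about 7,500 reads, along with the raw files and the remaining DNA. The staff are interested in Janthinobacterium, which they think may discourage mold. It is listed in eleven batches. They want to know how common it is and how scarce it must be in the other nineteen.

Dividing three by 7,500 would give me a 95% ceiling of 0.04%. But the full expression is about 3/(N × r), where N is the read count and r is how well these strains are recovered compared with everything else. I haven't measured r, and it could be nearly zero. This kind of profiling can lose a genus that forms a tenth or more of a sample. The eleven positives don't reassure me, since detection in one batch can coexist with failure in another.

The evidence for severe dropout is thin, labs disagree, and either amplification or classification could be responsible. I need to check our own system.

1. I'll take a mock community, preferably of egg isolates including Janthinobacterium, from extraction through classification and see whether every member appears. A pass vouches only for those strains.

2. I'll classify the raw reads before length filtering and denoising, then look through unassigned variants and related genera. That could expose a software loss, though it can't reveal something that never amplified.

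3. Most importantly, I'll test the same DNA with different primers, using either short-read 16S or targeted qPCR paired with total bacterial qPCR. Known positives and extraction blanks will go in the run.

4. Wherever the genus stands clearly above the blanks, I'll mark the original zero as a false negative. For the others, I'll take the ceiling from the second assay's validated detection limit, expressed as a fraction of 16S copies.

5. Any batch I can't retest gets no percentage. Its entry will read: "Janthinobacterium was not found among about 7,500 long reads. This technique can miss plentiful organisms, so the genus may still be present or even abundant."

For now, I'll give prevalence as at least eleven of thirty. I'll also tell the staff that any missed genera would inflate the listed percentages and make the egg communities look less diverse than they are.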